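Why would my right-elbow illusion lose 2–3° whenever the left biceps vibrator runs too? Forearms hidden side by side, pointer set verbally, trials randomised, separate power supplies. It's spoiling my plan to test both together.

Most likely it's a real interaction between the arms. Even with a pointer, the brain seems to judge either elbow partly from the difference between the two arms' spindle signals, so vibrating one biceps can shrink the other arm's illusion by about the amount you're seeing. This seems to depend on having the forearms parallel in front of the body, so try rotating the left forearm outwards by about 90°, supported at the same elevation and elbow angle. It's unclear whether a smaller turn is enough.

In four to six people, compare right-only and bilateral vibration in both postures, with about six repeats each and a no-vibration baseline per trial. Precede each trial with the same brief elbow flexor contraction in both arms to standardise muscle history. Rest a minute afterwards, or longer if the baseline hasn't recovered, since the illusion can linger. If the gap closes, test both together that way, after checking that the left illusion survives the move, with and without right vibration.

If it persists, move the left vibrator to a bony spot such as the ulnar styloid. The same loss there suggests distraction, so tell people which elbow to attend to beforehand. Vibration can also cross a shared table despite separate supplies. Run the left vibrator on its support without touching the arm, and separate and pad the supports if the loss remains.

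If the forearms must stay side by side, keep left-only, right-only and bilateral conditions, and treat the reduction as an effect to estimate.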